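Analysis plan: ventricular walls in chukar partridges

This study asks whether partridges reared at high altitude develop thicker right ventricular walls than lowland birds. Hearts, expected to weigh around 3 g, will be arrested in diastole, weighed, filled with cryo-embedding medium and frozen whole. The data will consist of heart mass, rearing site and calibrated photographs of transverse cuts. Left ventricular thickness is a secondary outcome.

Each ventricle will receive half its predicted stroke volume, calculated in millilitres as 0.5 × 0.175 × M^1.05 for heart mass M in grams. A 3 g heart therefore takes about 0.28 mL per side.

We will avoid physiological filling because a whole stroke volume can already split the right wall on freezing, probably through expansion of the medium. An end-diastolic fill, roughly triple ours, would endanger our primary outcome.

Because the best fraction is unknown, spare hearts will be sectioned beforehand. Tears will prompt a reduction, and collapsed cavities will prompt a leak check before any increase. Both sites will then share one fraction.

Hearts will be aligned lengthwise before freezing and photographed on the holder every 500 micrometres. Torn specimens will be excluded. We will select the two most apical consecutive sections retaining the muscular right atrioventricular valve and average ten measurements along each free wall in each. Means will be divided by equivalent diameter, 2 × √(A/π), with A denoting total section area. Sites will be compared on this standardized ratio, without inferring thickness in life.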